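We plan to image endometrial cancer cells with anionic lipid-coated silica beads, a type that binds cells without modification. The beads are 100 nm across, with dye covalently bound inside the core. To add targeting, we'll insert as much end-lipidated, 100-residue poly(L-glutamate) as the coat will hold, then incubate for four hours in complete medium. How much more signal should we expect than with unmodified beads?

Most people would ask whether inserting a polymer makes the dye leak, but yours is bonded into the silica.

I would look at how the chains are held, tightly packed and each tied down at one tip, on a surface that is already adhesive. Chains arranged like that probably swell outward into a cushion of polymer and water. The cushion can hide the original surface while offering few side chains for a cell to grip together.

Here the lipid coat supplies the existing adhesion, and poly(L-glutamate) would supply the cushion. I therefore suspect that your signal will fall, and you might wrongly decide that these cells have no affinity for the polymer. On anionic liposomes in one ovarian cancer line, dense grafting reduces association roughly tenfold, whereas adsorbing the same polymer over poly(L-arginine) increases it roughly tenfold. Those sizes may not transfer to your beads or cells. Nor does grafting always shield, since lipid-anchored hyaluronan can improve uptake in CD44-rich liver cancer cells.

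So count on no gain until you have compared this polymer, in this format, with bare beads in your own cells. A similar surface charge won't tell you. Run unmodified beads at your normal dose, grafted beads at 1, 3, 10 and 20 times that dose, and ideally a batch layered with poly(L-arginine) and then unanchored poly(L-glutamate). Subtract autofluorescence and correct for bead brightness. Within the linear range, divide each coated signal per dose by the bare value. A ratio below one means that the coating costs you signal, and its reciprocal estimates the dose increase needed. If that dose is impractical, image with whichever of the bare and layered beads performs better.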